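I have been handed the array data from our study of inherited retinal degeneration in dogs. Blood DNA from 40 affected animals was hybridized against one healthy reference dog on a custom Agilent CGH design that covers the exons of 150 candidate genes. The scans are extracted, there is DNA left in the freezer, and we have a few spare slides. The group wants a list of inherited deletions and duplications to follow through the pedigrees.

What would a real finding look like here? A lost exon might cover three probes. The ADM-2 score goes roughly as |mean log2 ratio| × √(probe count) / noise, so that deletion may barely pass 6, while a slight drift over dozens of probes passes 8. If I tidied the list by raising the threshold, I could lose half the real variants and keep the drift. I need loose calling, followed by a test of how far individual probes move.

1. I will check the derivative log ratio spread, aiming for 0.2 or less and repeating arrays at 0.3 or more.
2. I will run ADM-2 at 6 with centralization and GC correction. Fuzzy Zero stays off, because it also costs real calls.
3. I will keep intervals of two or more probes with an absolute mean above 0.3.
4. The decisive filter comes next. At least a third of the probes must reach +0.5 for a gain or −0.8 for a loss, and a three-probe call needs two. Real single-copy changes approach +0.58 or −1, which drift seldom does.
5. I will look through every dog's profile, including uncalled genes, and grade candidates as likely, possible or unlikely against their neighbours and the noise. A colleague will review them too.
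6. Anything we report gets qPCR, however convincing it looks, especially near a centromere.

The spare slides can go to replicates, since one run may miss a fifth to a half of calls.

These cutoffs have had little independent testing, so before fixing them I will count the confirmed and refuted calls that each option keeps in our dogs. That needs small known variants, as large ones pass anything. If their ratios are compressed, I will relax step 4. I must not reuse the amplitude filters on tumours or mosaics, where real shifts are shallow.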